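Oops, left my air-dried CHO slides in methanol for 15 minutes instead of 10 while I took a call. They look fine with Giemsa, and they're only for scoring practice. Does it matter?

It doesn't matter at all. Methanol fixation of air-dried cells is forgiving, and 15 minutes is within the normal range, so the slides would be fine even for a real experiment. Go ahead with your scoring practice.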